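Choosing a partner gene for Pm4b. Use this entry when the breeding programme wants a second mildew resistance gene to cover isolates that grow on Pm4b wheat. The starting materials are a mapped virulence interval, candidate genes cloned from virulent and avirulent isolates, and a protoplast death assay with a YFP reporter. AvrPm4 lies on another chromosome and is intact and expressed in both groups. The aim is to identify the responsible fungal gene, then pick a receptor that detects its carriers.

Most people would first pair each candidate with Pm4b and look for death. That misses SvrPm4, the suppressor to which natural Pm4 virulence maps, because it kills nothing with Pm4b alone.

1. Confirm that AvrPm4 lowers YFP in wheat protoplasts stably overexpressing Pm4b. Rescue needs death to work against, and this pair gives none in Nicotiana benthamiana.
2. Test both alleles of every candidate with and without AvrPm4, equalising DNA with GUS plasmid. This is the decisive step, since a suppressor shows only when the trigger is present.
3. Look for less death than with AvrPm4 only. SvrPm4 from virulent GBR_JIW2 gives this result and the allele from avirulent CHE_96224 does not, so use them as controls. Test local variants yourself, as direct suppression is demonstrated for just that one allele against Pm4b.
4. Screen possible partner receptors pairwise against the active allele, because the question is now recognition. Active SvrPm4 triggers death with Pm1a in N. benthamiana.
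5. Shortlist Pm1a. Since death in a leaf assay does not demonstrate field protection, advance the stack only if it resists your local isolates.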